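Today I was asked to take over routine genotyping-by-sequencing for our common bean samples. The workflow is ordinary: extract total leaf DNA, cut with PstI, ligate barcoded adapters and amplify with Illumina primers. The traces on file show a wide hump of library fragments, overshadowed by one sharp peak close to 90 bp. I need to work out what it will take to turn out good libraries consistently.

What is that peak made from? I could call it dimer and lower the adapter concentration, but in this kind of library it most likely comes from mitochondrial DNA. The long primers seem to match that genome well enough to prime at ordinary annealing temperatures. Such a product needs no ligated adapters, and it is short enough to outcompete the fragments I want. My priorities are therefore less organelle DNA and stricter annealing.

1. I need to locate the source by preparing libraries identically from water, lambda DNA, and bean nuclear, chloroplast, mitochondrial and total DNA. If only the last two give the peak, mitochondria are implicated. If either of the first two does, I should look at reagents. Chloroplasts get their own tube because abundance proves nothing.

2. I need to remove organelle DNA while the nuclei are still whole. Young leaf, frozen and ground, goes into 100 mM Tris-HCl (pH 8) with 50 mM NaCl, 1% beta-mercaptoethanol and 0.5% Triton X-100, which dissolves organelle membranes. I spin for 10 minutes at 200 g, discard the liquid and extract the pellet.

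3. I need two-step PCR, with primers long enough to bind at 72°C. After 2 minutes at 95°C, I alternate 20 seconds at 95°C with 20 seconds at 72°C about 24 times, ending with 5 minutes at 72°C. If the distribution drifts toward small fragments, I use fewer cycles.

4. I need traces at this point, because size selection would conceal a failure. Success means the peak recedes and the hump stays. Anything sharp at 125 to 130 bp is probably adapter dimer.

5. I finish by gel-purifying the pool at roughly 200 to 500 bp.

I should write "probable" in my records. Mispriming is inferred from suppression, without a product sequence, and I cannot say how much each change contributes. I will use both and repeat the controls for any other crop or primers.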